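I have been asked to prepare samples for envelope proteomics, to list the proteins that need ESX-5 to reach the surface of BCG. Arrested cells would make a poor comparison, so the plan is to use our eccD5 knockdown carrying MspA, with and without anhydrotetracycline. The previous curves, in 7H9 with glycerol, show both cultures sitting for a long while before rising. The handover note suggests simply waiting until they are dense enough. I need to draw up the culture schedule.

The protein list will mean little unless both cultures are growing well, and waiting could give me stressed cells or suppressors. Why would the unrepressed culture lag? A conditional strain with MspA can be metal-sensitive before any drug is added, even when wild type with MspA is fine. Copper is my first thought, but 7H9's zinc is sufficient too, so both must go.

I will assemble the 7H9 salts and vitamins myself without copper, zinc or iron, use 0.5% glycerol and 0.01% tyloxapol, and skip albumin and Tween. Yields will fall. Iron should be harmless, so 40 mg/L ferric ammonium citrate is my first remedy.

Since I am extrapolating from one M. tuberculosis strain, my pilot needs single-metal add-backs at 7H9 levels and empty-vector partners under identical selection. I will repress for three days at 100 ng/mL, wash, seed at OD600 0.01 and top up the drug weekly.

I will schedule harvests once the repressed porin culture tracks the unrepressed ones, the repressed vector culture stalls, and EccD5 depletion and PDIM retention are confirmed.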